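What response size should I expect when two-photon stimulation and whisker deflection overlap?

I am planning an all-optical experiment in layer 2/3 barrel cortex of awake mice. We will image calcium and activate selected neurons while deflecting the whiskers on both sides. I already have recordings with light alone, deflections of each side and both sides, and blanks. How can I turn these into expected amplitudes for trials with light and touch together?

Most people would add the two responses and then take something off every cell, since touch recruits inhibition. That underestimates the neurons the whiskers drive well, which on average reach about the full sum. The shortfall belongs to untuned and ipsilateral-preferring neurons, so plain addition overestimates those.

Begin by sorting your targets, preferably on trials you won't use for amplitudes. Get side preference from the area under the ROC curve (AUC) for contralateral versus ipsilateral trials. Get responsiveness from a second AUC, stimulus versus blank, rescaled as 2 × AUC − 1. Tuned cells that also respond well to light are scarce, so sort even a handpicked ensemble.

For each class, measure the mean light response P and the mean sensory response S. Then predict as follows.

- Well-driven, contralateral-preferring cells should reach P + S.
- The others should reach P + S − D, with D initially 0.1 ΔF/F.

If P is 0.35, a driven group with S = 0.25 should give 0.60, while a group with no whisker response should give 0.25.

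Next, run a pilot interleaving light, sensory, combined and blank trials. Calculate D = P + S − C for each group and session, where C is the combined response. Until you have those data, plan power with a standard deviation for D of 0.07–0.11 across groups, and try a smaller D too.

As a check, D should approach zero as responsiveness rises. Across sessions, C − P should fall as the sensory response of responsive, non-targeted cells grows. Those neighbours aren't a clean control, as photostimulation can remove about a fifth of their response.

The evidence is narrow, covering task-performing mice with GCaMP6s, soma-targeted C1V1, 6 mW per cell and 500 ms of overlap. Recalibrate for other conditions or weak network responses. D may also vary with P, and additive fluorescence doesn't prove additive spiking.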